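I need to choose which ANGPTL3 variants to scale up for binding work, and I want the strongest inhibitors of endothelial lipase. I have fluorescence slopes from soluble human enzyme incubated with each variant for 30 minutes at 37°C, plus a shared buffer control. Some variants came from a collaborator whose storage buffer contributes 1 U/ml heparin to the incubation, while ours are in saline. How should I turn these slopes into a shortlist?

Hold off on ranking. That much heparin blocks ANGPTL3 yet accelerates the lipase's own decay, so even an inactive variant from your collaborator could appear roughly 40% inhibitory. This estimate has limited support, so measure it yourself.

First, incubate enzyme in each storage buffer alone, alongside the variants, for the same 30 minutes. Score each variant as 1 − (variant slope / matching buffer slope). This removes false inhibition but cannot reveal potency that heparin has masked. Then obtain heparin-free stocks of the collaborator's variants, retest everything together, and shortlist from that run.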